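Dear Amara,

A microscopist naturally assumes that counting a flattened retina perfectly gives its true cell density. But dissection trims away some of the sparsely populated rim, so density reads high and the total low. Whenever handling removes an atypical portion, the remainder misdescribes the whole. Now to your project.

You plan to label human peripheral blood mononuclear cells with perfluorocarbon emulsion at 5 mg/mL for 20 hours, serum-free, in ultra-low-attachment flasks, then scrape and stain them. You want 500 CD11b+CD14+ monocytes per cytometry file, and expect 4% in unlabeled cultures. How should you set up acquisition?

You too will count only what handling delivers, and a harvest favors cells that let go easily. Your lost rim may be the monocytes, which appear to stick more once labeled. They may also internalize CD14 and go unrecognized. Neither explanation is proven, but either would leave your files short.

Overnight labeling can cut their measured fraction roughly 8- to 17-fold, despite those flasks, scraping and good viability. The evidence is thin, so provisionally expect 5–12% of the unlabeled frequency. Budget 500 / (0.04 × 0.05), or 250,000 live events, stain extra to cover dead cells and washes, and stop acquisition on the monocyte count. Check monocyte recovery separately by comparing absolute yields from paired labeled and unlabeled flasks.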